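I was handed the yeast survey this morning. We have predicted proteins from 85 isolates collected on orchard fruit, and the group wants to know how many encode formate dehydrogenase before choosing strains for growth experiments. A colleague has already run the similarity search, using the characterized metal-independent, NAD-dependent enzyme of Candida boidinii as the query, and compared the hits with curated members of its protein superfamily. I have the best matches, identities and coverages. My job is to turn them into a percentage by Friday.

The routine approach is to accept best matches and count genomes, and its weakness is that a relative can keep an enzyme's fold after losing its cofactor. I would worry about that with the cytoplasmic molybdenum or tungsten formate dehydrogenases. Complex I's Nqo3/NuoG subunit resembles them enough to take their label even when it has references of its own. In that kind of survey, I would inspect the metal-ligating cysteine or selenocysteine in every hit.

Does that apply to my table? Our query is the Candida boidinii enzyme, which belongs to the D-2-hydroxyacid dehydrogenase superfamily. It shares a name and a reaction with the metal enzymes, but it has a different fold. Even if these yeasts encode complex I, their counterpart of NuoG is not a homolog of my query. There is also no metal ligand for me to inspect.

I will therefore use the existing assignments with our normal identity and coverage filters. I will count isolates with at least one formate dehydrogenase match, divide by 85, and report the percentage predicted to encode the metal-independent enzyme.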